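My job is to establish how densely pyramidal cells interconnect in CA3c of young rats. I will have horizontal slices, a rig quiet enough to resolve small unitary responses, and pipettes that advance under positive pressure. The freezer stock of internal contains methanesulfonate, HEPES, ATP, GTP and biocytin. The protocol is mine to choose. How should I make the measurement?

The obvious fear is losing responses in noise, but this rig resolves small ones, so I'll put that aside.

What bothers me more is that the measuring equipment would deliver something to the tissue before my first sweep, in every experiment. A probe can alter a living process without visible harm, and if all samples receive it, none shows the original state. Yeast prion work has such a trap: a tagged tracer fragment can abolish a mutant's difference in aggregate size, possibly by drawing in chaperones, and tracer-free strains are needed to settle the matter.

My tracer is effectively the pipette solution. If it silences synapses, I will record beautiful flat traces and call the network sparse.

For rat CA3 this is a known risk. Whole-cell recording can mask pyramidal connections, giving 1% or less where nucleotide-free pipettes or voltage imaging give 4–5%. Spilled ATP and GTP are the possible, unproven explanation. I'll therefore prepare a batch without either and alternate it with the stock in separate slices, matching age, temperature and spacing. I'll aim for 500 directions each, minimise repeat approaches, check rundown, and trace the filled cells. Only after comparing the rates will I consider blaming biology or severed axons.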